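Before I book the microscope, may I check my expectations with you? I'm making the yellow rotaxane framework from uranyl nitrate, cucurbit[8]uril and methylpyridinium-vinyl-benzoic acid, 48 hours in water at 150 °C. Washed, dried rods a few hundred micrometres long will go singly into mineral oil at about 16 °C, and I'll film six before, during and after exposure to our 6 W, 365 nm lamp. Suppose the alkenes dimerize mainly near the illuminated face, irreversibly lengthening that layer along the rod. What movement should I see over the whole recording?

Each rod should lie still at first, bend progressively away from the lamp during exposure, and keep that bend after you switch off.

The lit layer lengthens while the material behind it does not, so the lit face becomes the outside of the curve, much as in a bimetallic strip. Bending should slow as the reactive alkenes near that face are used up. Since the dimerization is irreversible, nothing restores the original length in the dark.

Could the lamp move the rods just by warming them? A 6 W lamp delivers only a tiny fraction of its power to something this small, and the oil carries that heat away. Heat also crosses a rod tens of micrometres thick in roughly milliseconds, so there would be almost no temperature difference between its faces. Gentle convection might shift a whole rod, but it would not leave a lasting curve.

Go ahead and book. Light the rods from the side so that they bend within the focal plane, and expect the speed and final angle to vary with thickness.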